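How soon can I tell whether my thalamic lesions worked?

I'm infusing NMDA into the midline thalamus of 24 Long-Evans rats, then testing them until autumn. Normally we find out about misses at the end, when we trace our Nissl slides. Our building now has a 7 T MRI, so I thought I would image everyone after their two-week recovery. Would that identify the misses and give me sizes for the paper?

**Best answer:** By two weeks the signal will be gone. Book the scanner for one hour after each infusion and run a T2-weighted turbo-RARE. A hit already shows a well-defined bright patch at its maximum size, whereas misses show little and vehicle barely marks the needle track. Check the tip position, add up the bright areas and multiply by slice spacing. Choose your rejection threshold by comparing your first scans, vehicle included, with histology.

Don't publish those numbers as lesion sizes. The patch is oedema, typically about five times the eventual damage and too variable to fix by dividing.

For sizes, stain for NeuN. Nissl staining picks up glia, so at low power you can expect to lose about half the volume, and more by autumn. Start at a random 40 µm section, draw around the neuron-free region (gliosis included) on every fourth one, and multiply total area by 0.16 mm.

Experience elsewhere is mixed, and weaker magnets or smaller doses may show the signal later. Confirm it in your own hands before dropping animals.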